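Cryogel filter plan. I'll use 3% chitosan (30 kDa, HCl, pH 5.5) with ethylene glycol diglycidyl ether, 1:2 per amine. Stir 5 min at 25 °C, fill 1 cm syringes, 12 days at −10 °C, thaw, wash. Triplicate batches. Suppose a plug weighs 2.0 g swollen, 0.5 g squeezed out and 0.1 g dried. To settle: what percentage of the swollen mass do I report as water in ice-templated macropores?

I'm relying here on a squeeze test devised for elastic, spongy cryogels. It assumes that the network formed around ice crystals, that the pores connect, and that the walls keep their own water while the pores empty. So I need to ask whether this chitosan will be that kind of material.

My first concern is that the cross-linker goes in at room temperature. If the solution set before freezing, ice would grow within an existing gel and leave a different structure. But that would require gelation within the tens of minutes, roughly, or at worst few hours that a 1 cm syringe takes to freeze. At pH 5.5 most of the amines are protonated and unreactive, epoxides react slowly, and 30 kDa chains need appreciable linking to gel. Five minutes of stirring will achieve very little. Cross-linking should occur mainly over the 12 days, in the concentrated liquid between crystals.

Could squeezing also drain the walls? Large connected pores empty in seconds, whereas charged, hydrated walls hold water osmotically and release it much less readily. The squeezed plug still holds 0.4 g of water per 0.1 g of solid, which fits hydrated walls. Even losing 0.1 g from them would shift my answer by only five percentage points.

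I would therefore report (2.0 − 0.5)/2.0, or 75% of the swollen mass, as macropore water measured by squeezing. Another 20% is retained water, mainly in the walls, and 5% is dry polymer.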